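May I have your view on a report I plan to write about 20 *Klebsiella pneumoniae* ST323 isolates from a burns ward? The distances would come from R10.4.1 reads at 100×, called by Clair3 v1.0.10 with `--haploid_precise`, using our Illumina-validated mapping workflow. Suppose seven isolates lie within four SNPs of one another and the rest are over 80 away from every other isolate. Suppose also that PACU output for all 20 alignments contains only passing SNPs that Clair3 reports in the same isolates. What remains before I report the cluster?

You can report it from the Clair3 calls as they stand.

The concern with ST323 nanopore reads is that Clair3 assigns heterozygous genotypes to some solid SNPs, which `--haploid_precise` then leaves out silently. Distances go wrong when those omissions are counted as reference bases. The sign is a SNP that a second caller passes but Clair3's output lacks.

PACU detects the sites lost in this way, and in your scenario it covers every alignment and passes nothing extra. That supplies the check I would ask for and leaves nothing to rescue. You have no reason to pool and recount positions or to let heterozygous calls in.

Mapping is the sensible default, and your workflow has Illumina validation behind it. Since mapping is not invariably better than assembly, I would consult polished assemblies for a borderline grouping, but four SNPs against more than 80 is a clear separation.

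Export the distance matrix, record the versions, model and filters, and note the agreement with PACU. Then give infection control the seven isolates as one genomic cluster.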